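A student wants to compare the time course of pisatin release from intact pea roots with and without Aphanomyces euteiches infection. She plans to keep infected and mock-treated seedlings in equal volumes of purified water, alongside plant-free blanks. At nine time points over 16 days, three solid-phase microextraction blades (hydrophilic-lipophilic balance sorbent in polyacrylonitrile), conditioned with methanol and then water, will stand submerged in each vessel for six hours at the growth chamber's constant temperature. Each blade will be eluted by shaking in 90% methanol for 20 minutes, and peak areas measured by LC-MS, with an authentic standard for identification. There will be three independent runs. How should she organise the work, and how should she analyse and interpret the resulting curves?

She should run infected, mock and blank vessels side by side in each run, and compare the curves as relative pisatin levels in the water, with the run as the unit of replication.

Seedlings should be matched for number and size, assigned at random, and topped up to the same water volume before each sampling. Extractions should start at the same time of day. She should inject the eluates in random order, confirm pisatin by retention time and spectrum, and use the standard to check linearity and instrument drift.

After checking the blanks, she should average the three blades from each vessel and plot every run's curves. A simple summary is the infected-to-mock ratio of areas under the curve in each run, reported alongside the times of onset and peak. A mixed model of log peak area, allowing for run and repeated sampling of vessels, can test whether the shapes differ.

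The blades are averaged because they sample the same water and so show only technical variation. Peak areas can be compared because sorbent, extraction time, temperature, volume and elution are constant, so uptake should track dissolved pisatin similarly in both groups. Each point reflects release so far, less breakdown, reuptake and removal by sampling, so the curves describe net accumulation. Since pisatin is an inducible defence compound, an infected curve rising above the mock curve in all three runs would mean that infection increases its accumulation around the roots.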